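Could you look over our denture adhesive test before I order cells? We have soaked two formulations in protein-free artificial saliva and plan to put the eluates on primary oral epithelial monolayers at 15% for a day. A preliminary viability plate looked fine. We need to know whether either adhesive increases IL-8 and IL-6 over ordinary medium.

Test the saliva alone first. At 5–20%, it can increase monolayer IL-8 as much as about 15-fold without reducing viability, falsely implicating your adhesives.

Run blanks at 1, 2.5, 5, 10 and 20%. Take the highest level whose blank-to-medium ratios meet preset, variability-based limits for both cytokines. Responses depend on recipe, cytokine and model, so select the combination from those measurements. If none passes, extract in medium or pilot 3D tissue, where IL-8 seems less affected. Finally, divide adhesive results by equal-saliva blanks. Evidence is limited, so confirm across donors.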